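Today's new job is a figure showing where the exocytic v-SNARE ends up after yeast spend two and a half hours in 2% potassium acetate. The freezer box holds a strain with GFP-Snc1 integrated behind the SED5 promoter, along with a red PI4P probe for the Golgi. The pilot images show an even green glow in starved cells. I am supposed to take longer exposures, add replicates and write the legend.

What catches my eye is Snc1 behind a weak promoter. An even glow is just what that combination gives in acetate, and it tells me nothing about Snc2, which should still be concentrated in a few bright bodies. More replicates would only make me confident in a misleading legend about the v-SNARE dispersing. Doubling the GFP would not help either.

So I will make the same construct at SNC2, with the SED5 promoter and one GFP on the N-terminus. The old strain becomes my comparison, which I want because the paralog difference is unexplained and known from a single background.

The probe has to go too, since falling Golgi PI4P will release it. I will use Drs2 with a C-terminal triple mCherry, which is anchored through the membrane.

I will look at fed cells first, expecting about five red puncta, then at early and late starvation, expecting one to three bigger ones. From whole-cell stacks every ten seconds, I will tally cells with foci per channel and then test overlap. Only after that will my legend say "trans-Golgi network."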